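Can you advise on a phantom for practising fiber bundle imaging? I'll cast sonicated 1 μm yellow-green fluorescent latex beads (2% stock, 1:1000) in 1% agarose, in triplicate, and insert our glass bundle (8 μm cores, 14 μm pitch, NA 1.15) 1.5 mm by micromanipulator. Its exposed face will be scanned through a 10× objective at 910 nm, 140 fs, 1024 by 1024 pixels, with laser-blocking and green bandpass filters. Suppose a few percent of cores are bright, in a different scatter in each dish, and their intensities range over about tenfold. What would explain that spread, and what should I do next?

The first check is whether beads can account for the number of bright cores. A 2% stock of 1 μm latex contains roughly 4 × 10¹⁰ beads/mL, so the gel holds about 4 × 10⁻⁵ per μm³. Each core has a 50 μm² face and excites effectively over perhaps 10 to 20 μm, giving roughly 0.02 to 0.04 beads per core. That matches the observation.

Fixed artifacts, such as glass luminescence, defects or laser leakage, could also produce spots. However, these would affect most cores or recur in the same ones, whereas the pattern changes with each dish. They are unlikely to contribute much.

Multiple beads could explain some brightness variation, but chance doubles would occupy only about 1 to 2% of bright cores, and sonication limits clumps. Position matters far more. Light diverges rapidly from each core, two-photon excitation depends on intensity squared, and collection also falls with distance and lateral offset.

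The tenfold spread is therefore best explained by single beads lying at different positions relative to the cores, with some contribution from unequal core transmission. The phantom is working. Next, image a uniform fluorescein solution to flat-field the cores, then advance the bundle in steps of a few micrometres to watch individual spots brighten, appear and disappear.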